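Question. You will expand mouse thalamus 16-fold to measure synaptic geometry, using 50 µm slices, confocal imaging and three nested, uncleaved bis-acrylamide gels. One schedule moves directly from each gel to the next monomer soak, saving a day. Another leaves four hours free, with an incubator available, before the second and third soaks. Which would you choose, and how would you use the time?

Model answer. Both schedules restart a reaction inside its own product. Any unused reactive groups bound to that product can couple it to the next, and waiting does not reliably eliminate them.

Here, vinyl groups remaining on bis can link successive gels. This probably reduces or distorts expansion, compromising synaptic measurements, though by an amount that depends on the recipe.

Choose the longer schedule, and use both gaps to destroy those groups with radicals. Incubate for 2.5 hours at 37 °C in 0.2% APS and 0.2% TEMED in water, with no monomer. Wash out the initiator for 30 minutes at 37 °C and 30 minutes at room temperature. Verify that labels survive, and compare distortion with an adjacent slice on the short schedule.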